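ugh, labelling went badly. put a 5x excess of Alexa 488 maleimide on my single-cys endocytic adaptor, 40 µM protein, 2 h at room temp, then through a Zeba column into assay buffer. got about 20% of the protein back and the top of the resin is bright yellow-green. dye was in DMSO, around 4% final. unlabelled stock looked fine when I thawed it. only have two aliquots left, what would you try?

My best bet is that the protein condensed or precipitated on the Zeba as it met the assay buffer, assuming that's lower in salt than your stock. Free dye stays in the resin too, so the colour alone proves little.

1. To test the buffer, dilute a few µL of unlabelled stock into assay buffer and into storage buffer, spin, and compare supernatants on a gel. If only assay buffer loses protein, desalt into storage buffer with 300 to 500 mM salt and dilute at the assay.
2. Labelling itself may reduce solubility, particularly if excess dye hits lysines. Use a 1.5-fold excess over 20 µM protein at pH 7 to 7.5 for an hour, with DMSO at 1 to 2%, then quench with DTT. Spin before desalting, and look for a coloured pellet.
3. If it stays soluble but still disappears, suspect sticking to the resin or too small a load. Match the column to your volume, or switch to a dialysis cup.

Try this on a quarter of one aliquot first. If you still have the column, wash it with high-salt buffer and check a gel for fluorescent protein, which you may be able to rescue.

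Your 20% may also be enough, since imaging usually needs only about 1% labelled protein. Subtract 0.11 times A495 from A280 when measuring it.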